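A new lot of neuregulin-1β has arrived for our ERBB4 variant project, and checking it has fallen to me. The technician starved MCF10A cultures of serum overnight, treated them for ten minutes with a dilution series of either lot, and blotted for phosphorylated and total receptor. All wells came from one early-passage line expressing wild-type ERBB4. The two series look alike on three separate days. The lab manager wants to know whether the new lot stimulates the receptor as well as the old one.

A blot taken ten minutes after ligand addition reports the receptor's immediate response, which need not reflect its behaviour over days without growth factor. That gap matters when classifying ERBB4 variants. An activating variant can look ordinary after a pulse and only pull ahead of wild type under sustained deprivation, such as eight days without EGF in MCF10A cells.

Here every well contains the same wild-type receptor. There is no variant whose activity could be concealed, and the immediate response to ligand is exactly what I have been asked about. The short assay suits the question, so I will analyse it as usual.

1. I will check the records to confirm that both lots were reconstituted and diluted alike, and that cell density and stimulation times matched.
2. I will make sure that each day's two series share a membrane, with even loading and unsaturated bands. Untreated cells should give a low signal that clearly rises with the old lot.
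3. For each lane, I will subtract background and divide phospho-ERBB4 by total ERBB4. I will then scale the values to the old lot's maximum on that membrane.
4. I will plot response against log concentration for each day. The rising part of the curve matters most, because a weaker lot can match a good one at saturating doses. If all the doses are on the plateau, I will ask for lower ones.
5. I will compare the maximum responses and calculate relative potency as the old lot's half-maximal concentration divided by the new lot's. I will judge both against our normal acceptance limits.

If the numbers bear out the appearance of the blots, I will record that the lots stimulate ERBB4 phosphorylation comparably and release the new one. A week of EGF withdrawal would add nothing to that decision.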